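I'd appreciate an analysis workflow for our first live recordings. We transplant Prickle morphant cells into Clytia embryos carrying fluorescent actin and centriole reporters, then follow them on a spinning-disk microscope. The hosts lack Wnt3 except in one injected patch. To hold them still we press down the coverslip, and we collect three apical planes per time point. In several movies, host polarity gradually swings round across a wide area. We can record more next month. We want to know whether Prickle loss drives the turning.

The natural first move is to compare early and late frames and attribute any turning to Prickle. However, a transplant that fails to integrate can become an aboral pole without any knockdown, and host cells pass that orientation far outwards. Watching it happen does not identify its cause. Your thin stacks of flattened embryos hide protrusions, so treat the present movies as provisional.

1. Prepare control-morpholino transplants in the same sessions and in similar numbers. The problem is intermittent, so a handful of clean controls won't exclude it.
2. Mount with spacers, and collect actin stacks deep enough for side views.
3. Keep the centriole channel off while grading integration. Flag raised transplants, radial rosettes, and smooth boundaries with host and donor cells elongated around them. Calibrate height and elongation on unoperated epithelium.
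4. Draw conclusions about Prickle only from level, unflagged transplants. Analyse the rest separately and give their proportion per treatment, as Prickle loss might affect integration.
5. Measure the distance to the Wnt3 patch. A lack of reversal close to it tells you nothing.
6. Calculate atan2(Δy, Δx) from each apical centroid to its basal body, relative to the oral direction. List offsets below 1 µm as unpolarised.
7. At matched stages, obtain circular means and spreads for the transplant and its oral, lateral and aboral surroundings. Your replicates are embryos, however many frames you have.
8. Read flanks, boundary and shape together. A false pole is radial, with cells' aboral sides facing the transplant and polarity continuing smoothly across its edge. With Strabismus or Flamingo loss, polarity detours around the patch and reverses aborally, leaving oral and lateral neighbours normal.
9. Inject morpholino and tracer into one blastomere at about the 16-cell stage, and confirm the effect in flat tissue.

These patterns come from limited material, and Prickle may differ. A pole around well-integrated transplants that controls lack could be real.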